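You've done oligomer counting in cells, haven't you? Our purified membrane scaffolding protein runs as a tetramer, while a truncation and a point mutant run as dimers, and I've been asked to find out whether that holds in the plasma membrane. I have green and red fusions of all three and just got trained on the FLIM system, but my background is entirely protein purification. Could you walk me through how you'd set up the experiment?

I have no bench experience of my own, but I'd use a FLIM-FRET acceptor titration to test association, then brightness analysis to count subunits. FRET alone can't reliably distinguish dimers from tetramers, because it also depends on tag distance and orientation, which your truncation may change.

Check that your tags are monomeric (mEGFP and mCherry work well) and on the same end throughout. For each variant, in every session, transfect donor alone and donor:acceptor DNA ratios of about 2:1, 1:1, 1:2 and 1:4, ideally in cells lacking the endogenous protein. Include a membrane-anchored green-red tandem as a positive control and an unrelated red membrane protein to measure FRET from crowding.

Image live cells after 18 to 24 hours in phenol red-free medium, exciting near 480 nm and collecting at 500 to 540 nm. Use 40 MHz if available, and keep counts below about 1% of the pulse rate on conventional electronics. Take green and red intensity images at fixed settings too. Aim for 30 cells per condition on each of three days, pooling at least 10,000 plasma membrane photons per cell.

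Calculate efficiency as one minus the ratio of the amplitude-weighted lifetime to that variant's donor-only value. Each needs its own because even a point mutation far from the tag can sometimes shift the donor's lifetime as much as FRET does, hiding or mimicking association. Plot efficiency against acceptor fraction, calibrated with the tandem, comparing cells with similar total expression. Dimers should give a roughly straight line, whereas tetramers bend toward a plateau because each donor has several potential partners.

For the count, ask your facility about number and brightness analysis on dim, green-only cells, alongside membrane-anchored single and tandem GFP standards. If your purification results hold, the mutants should match the tandem and wild type should approach twice that, falling short because some GFP is dark. If the scaffold is immobile, use TIRF photobleaching steps at very low expression instead.

Spend your first session on just the three donor-only samples and the green-red tandem. You want roughly 2.4 to 2.6 ns for the donor and a reproducible drop with the tandem. If one variant's baseline differs beyond replicate scatter, verify the construct and record its emission spectrum, since a shift would affect your calibrations.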